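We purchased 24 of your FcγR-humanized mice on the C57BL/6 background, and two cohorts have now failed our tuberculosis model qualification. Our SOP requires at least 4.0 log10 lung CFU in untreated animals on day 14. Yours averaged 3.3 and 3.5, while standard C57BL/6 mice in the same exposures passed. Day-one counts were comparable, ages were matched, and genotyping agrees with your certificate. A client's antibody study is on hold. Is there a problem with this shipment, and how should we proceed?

My best bet is that day 14 is too early for this line rather than a faulty shipment, although a colony health issue needs excluding. Despite their C57BL/6 background, FcγR-humanized mice can carry fewer lung bacteria than standard mice at two weeks and catch up by about four, so your threshold may not transfer. Comparable day-one counts and passing controls fit that pattern.

The mechanism is unknown, but the likeliest cause is the line itself, through its altered Fc receptors, substrain or residual donor background, which would call for its own acceptance range. Next is different microbiota from a different source, which three to four weeks of shared bedding or cohousing females before challenge can reduce. Less likely is a subclinical respiratory infection priming lung defenses, which would justify replacement animals. Genotyping the modified loci excludes none of these.

Please send us the lot numbers, individual counts, animal sexes, control substrain and details of any medicated feed or water, so we can compare them with our breeding and health records. The quickest checks are a background SNP panel on retained tissue, plus respiratory pathogen PCR and lung histology on any unexposed mice. Meanwhile, compare seven or eight mice per strain after cohousing, at days 14, 21 and 28, with your usual day-one controls. A gap that disappears at day 14 suggests environment, while a persistent one favors genetics. Qualify the earliest day when burdens approach those of your standard mice.

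For the client's study, plan on day 21, dosing one day before and ten days after challenge. That should precede an appreciable anti-human IgG response. Add isotype and known protective antibody groups of eight to ten humanized mice to the qualification run on that schedule, plating enough homogenate to measure a reduction. If the reference protects, agree a line-specific endpoint and criterion with your quality team and client before restarting, keeping both original failures on record.

I wouldn't raise the challenge dose just to pass, since the gap can persist at higher doses, and it changes the model and could obscure modest protection.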